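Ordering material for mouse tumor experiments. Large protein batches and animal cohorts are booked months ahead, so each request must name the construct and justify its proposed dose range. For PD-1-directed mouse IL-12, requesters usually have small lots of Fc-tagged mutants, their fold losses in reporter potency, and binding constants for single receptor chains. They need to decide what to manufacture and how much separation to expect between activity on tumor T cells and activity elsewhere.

Do not enter fold attenuation as the expected selectivity. A mutant weakened a hundredfold may gain essentially nothing from targeting if it still binds cells, and any dose plan built on that gain will be wrong.

1. Obtain cell-binding curves before booking anything. Apply mutants and wild type, at roughly 10 pM to 1 µM, to cells bearing both receptor chains, and reach saturation with wild type. Read Fc staining by flow, subtract receptor-negative background, and confirm with activated mouse T cells. Omit anti-PD-1, whose binding would obscure the cytokine's.

2. Reserve production for mutants with severely impaired cell binding and residual high-dose signaling, looking at the p40 interface first. Anchoring can substitute for failed capture. Mutants that retain binding have little to gain and may be diverted to other cells, whatever their single-chain constants suggest.

3. Make pilot lots of matched targeted and irrelevant-antibody fusions. Titrate on reporters with and without PD-1, from below the wild-type EC50 to beyond the untargeted mutant's. Record control EC50 divided by targeted EC50, since this is the actual targeting gain.

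4. Require that gain to fall with escalating free PD-1 blocker and to be absent on PD-1-negative reporters. Otherwise, it may reflect differences between lots.

5. Treat a 1:1 mixture of dye-marked PD-1-positive and unmarked PD-1-knockout activated T cells for 30 minutes. Extra phospho-STAT4 over the control fusion should be confined to marked cells, because the dose plan assumes bystanders are spared.

6. Measure PD-1 and receptor numbers with bead standards and saturating antibodies. Reporters whose ratio differs from that of tumor-infiltrating T cells may misstate the gain.

7. Submit the construct with verified rescue and request a dose-ranging pilot. The selection rule rests on few designs, and a gain in culture does not establish a safe dose in mice.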